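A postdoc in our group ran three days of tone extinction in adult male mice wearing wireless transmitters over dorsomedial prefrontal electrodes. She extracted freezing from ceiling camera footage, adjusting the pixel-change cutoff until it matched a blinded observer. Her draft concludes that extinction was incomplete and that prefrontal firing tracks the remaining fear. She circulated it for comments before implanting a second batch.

The conclusion depends on whether freezing is measurable under this transmitter, which matching an observer cannot establish. Even a grown male may lean a headstage on the floor or wall and stay there, snout down or head cocked. Fear and rest then look the same to person and program. Rest scored as freezing could conceal successful extinction, yet excluding the posture would remove real freezing too.

Hold the second batch until a pilot is done. Weigh the complete implant with its battery, connector, and cement, and find the lightest, lowest, most balanced arrangement. Record habituated mice that have never been conditioned, both equipped and unequipped, for as long as an extinction session lasts. Add a camera at floor level to catch what the ceiling view hides, and tally locomotion, immobility, and leaning. These are precautions based on thin, qualitative evidence, so neither a particular weight nor extra habituation can be assumed sufficient.

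If the transmitter produces leaning, or more immobility than ordinary daily fluctuation explains, cut or support the weight and repeat. A counterbalanced cable and commutator may preserve bout timing. Set the cutoff once posture is normal, then verify that conditioned animals show little immobility before tones and more during them. Give uncertain time its own category, and see whether the conclusion survives treating it first as freezing and then as rest.

Wherever uncertainty remains frequent, including in the first batch, withdraw the freezing scores. Obtain the extinction curve from a device-free cohort trained identically, and analyze firing during tones against baseline. Individual bouts can then no longer be matched to spikes.

The field potentials allow one supplement. Apply a zero-phase 2–6 Hz filter, compute the Hilbert amplitude, and flag values above the median plus one median absolute deviation of the baseline preceding the first tone. Confirm a clear spectral peak and that 2–6 Hz power, divided by 1–100 Hz power, increases during conditioned tones. Label these periods as 4 Hz episodes. They are not validated freezing scores, and citing them as proof that prefrontal cortex encodes freezing would be circular.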